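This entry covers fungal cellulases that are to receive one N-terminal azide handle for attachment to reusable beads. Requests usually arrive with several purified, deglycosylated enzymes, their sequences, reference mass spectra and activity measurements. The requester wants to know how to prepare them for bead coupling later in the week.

1. Check each terminus. Blocked ends cannot react, and a second-position proline rules out 2-pyridinecarboxaldehydes (2-PCAs) and triazolecarbaldehydes.
2. Above all, try several reagents on every enzyme, because neither selectivity nor stability carries over reliably. Include two 2-PCAs, a triazolecarbaldehyde and 2-ethynylbenzaldehyde.
3. React 50 µM enzyme with 100 equivalents in pH 7.5 phosphate (37 °C, 23 hours). Reduce ethynylbenzaldehyde to 10–25 equivalents to curb overlabeling.
4. Measure intact masses on either side of dialysis (4 °C, 24 hours) to reveal which adducts persist. Express the one-handle signal as a share of all forms, counting unreacted enzyme.
5. If extra handles persist, map the one-handle product by tandem mass spectrometry of a digest, or drop the reagent. Even 2-PCAs can occupy nonterminal, non-lysine sites. Too few proteins have been examined to predict when.
6. Track handle loss until the planned coupling day at holding and coupling temperatures. Keep dialyzing, since residual reagent conceals detachment.
7. Assign each enzyme the reagent leaving the most correctly positioned single label, then verify with the azide version, since analogues can behave differently.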